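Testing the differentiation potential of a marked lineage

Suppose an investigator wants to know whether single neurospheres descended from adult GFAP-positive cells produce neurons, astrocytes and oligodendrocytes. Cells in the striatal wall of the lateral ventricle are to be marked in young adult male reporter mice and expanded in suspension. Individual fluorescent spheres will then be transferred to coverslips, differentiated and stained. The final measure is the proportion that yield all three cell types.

The whole assay depends on getting the label into cells that form spheres, and the default way to do so is tamoxifen-induced GFAP-CreERT2.

Electroporating a Cre plasmid looks quicker, since GFAP-positive B1 stem cells touch the ventricle. In this tissue, however, it essentially misses the sphere-forming lineage, whether Cre is driven by GFAP, Nestin or CAG. Unlabeled spheres grow normally, while labeled cells produce transient clusters of at most 5-10 cells. The electroporated population does supply a few olfactory bulb neurons in vivo, so finding such neurons is no assurance that there will be marked spheres to differentiate. Why the sphere-forming cells escape is unsettled.

Prepare the material as follows.

1. Breed hGFAP-CreERT2 mice to a Rosa26-stop-Tomato reporter and raise offspring carrying both alleles to adulthood.
2. Administer tamoxifen by gavage twice, in 9:1 corn oil:ethanol. Begin from the dose approved for the line. A dose of 750 mg/kg is effective but unusually high.
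3. Seven days later, dissect and dissociate the ventricle wall, and plate the cells with 20 ng/ml EGF.
4. Feed once a week with EGF and 2% B27.
5. Record full-sized spheres and small clusters separately. A passage at two weeks is a workable way to reveal colonies that are only transient.

Tamoxifen acts on GFAP-positive cells throughout the niche, so the conclusions apply to that broader lineage and cannot be restricted to ventricle-contacting cells. The fraction of spheres labeled is not established, which means the number of coverslips should follow from the red spheres actually obtained.

For the differentiation assay, place one full-sized Tomato-positive sphere on each coated coverslip, withdraw EGF, and stain for the three cell types after differentiation. Report the number of red spheres producing all three, divided by the number of red spheres tested.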